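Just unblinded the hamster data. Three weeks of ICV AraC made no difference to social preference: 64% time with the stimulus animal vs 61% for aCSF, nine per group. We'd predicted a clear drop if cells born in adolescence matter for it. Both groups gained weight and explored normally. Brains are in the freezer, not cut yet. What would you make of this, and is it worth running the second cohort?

I'd hold the second cohort and cut the brains. You have no evidence of a behavioral effect, but that only tests your hypothesis if AraC removed the cells you care about.

My leading concern is that it didn't. In rats, ventricular AraC can suppress division near the ventricle while barely touching lateral structures such as the medial amygdala, probably because it is cleared before penetrating far. Its reach in hamsters needs checking, and normal weight and exploration tell you nothing about that. Start with three or four brains per group, checking cannula tracks and counting blind in the subventricular zone, dentate gyrus and your target regions. Use BrdU if you gave it, but if it went in the pump, lateral targets may be nearly blank even in controls, leaving you unable to judge depletion there. Without usable BrdU, Ki67 works if the brains were collected by the end of infusion. Proliferation rebounds within days, so after a longer gap doublecortin is more useful, though mainly in the neurogenic zones.

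If even the subventricular zone is unaffected, suspect placement, a disconnected catheter or inactive drug. If it is depleted but your targets are spared, pilot bilateral local infusion or systemic temozolomide. If the targets are well depleted, say by 70% or more, finish counting all the animals and take the null seriously.

Timing would then be the next question. New neurons need weeks to integrate, so testing straight after infusion may precede any contribution they make. The assay may also be insensitive, since 61% in controls leaves only 11 points above chance, assuming a two-choice test. Check that controls actually exceed 50%, and calculate the confidence interval on the group difference. Nine per group reliably detects only about 1.4 standard deviations, but with AraC three points higher, you may already be able to exclude the drop you predicted.

I'd run the second cohort once a pilot shows depletion in the targets themselves, with intraperitoneal BrdU in both groups during infusion, testing four to six weeks later, and a sharper measure such as opposite-sex odor preference or social recognition. If depletion, timing and control preference were all sound and the interval excludes a meaningful drop, write up the negative result instead.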